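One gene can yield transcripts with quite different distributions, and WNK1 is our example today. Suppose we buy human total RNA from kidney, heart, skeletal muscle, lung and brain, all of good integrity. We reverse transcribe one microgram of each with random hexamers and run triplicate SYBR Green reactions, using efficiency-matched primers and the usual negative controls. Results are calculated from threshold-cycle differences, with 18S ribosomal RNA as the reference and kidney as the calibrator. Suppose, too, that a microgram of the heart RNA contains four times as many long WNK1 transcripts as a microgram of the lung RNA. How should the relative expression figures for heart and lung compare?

I start with what the comparative threshold-cycle method relies on. It works most simply on similar samples, with intact RNA, matched amplification efficiencies and a reference that represents the same amount of input in each. Here the integrity and efficiencies are given, but the organs are very different, so I need to think about the reference.

Could 18S differ enough between heart and lung to distort the comparison? Ribosome content per cell certainly varies, but the premise is stated per microgram of total RNA. Most of that mass is ribosomal in both tissues, so 18S is close to a measure of the input itself. Heart contains more mitochondrial RNA, which could lower its 18S share somewhat, perhaps by 10 to 20% as a rough estimate. That would turn fourfold into about 4.4- to 5-fold. Erasing the difference would require four times as much 18S per microgram in heart, which is not credible for intact total RNA.

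I also ask whether 18S behaves like an ordinary reference message in this assay. It has no conventional poly(A) tail, but random hexamers copy it well, and they also reach the 5′ region that distinguishes long WNK1. Its abundance can bring the signal up so early that baseline fitting suffers, so I would dilute the cDNA equally across tissues for the 18S wells. That fixed dilution cancels in the calculation, as does the kidney calibrator when I divide heart by lung.

I expect the heart figure for long WNK1 to be about four times the lung figure, corresponding to a ΔCT about two cycles lower. If lung came out at 0.5 relative to kidney, for example, heart would be near 2. That comparison describes abundance per amount of RNA, and need not equal the difference per cell.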